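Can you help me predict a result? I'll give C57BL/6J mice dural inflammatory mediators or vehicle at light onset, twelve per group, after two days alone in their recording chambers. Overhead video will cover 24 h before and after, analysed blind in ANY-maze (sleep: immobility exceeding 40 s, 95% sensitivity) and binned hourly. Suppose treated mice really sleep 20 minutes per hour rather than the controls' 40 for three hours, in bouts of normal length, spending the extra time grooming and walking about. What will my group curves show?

Video scores stillness as sleep, so the main question is whether your treated mice will be awake but motionless. A mouse huddled in pain could be scored as asleep, but yours spend their extra waking time walking and grooming. At 95% sensitivity, both should move enough of the body outline to keep resetting the 40-second clock. Because sleep bouts are of normal length, the threshold will also miss a similar small fraction of sleep in each group. Neither error comes close to hiding 20 minutes per hour.

The baseline curves should therefore overlap, high in the light phase and low in the dark. After dosing, both may dip briefly from the procedure itself. Vehicle mice will then sit near 40 minutes per hour and treated mice near 20 for the first three hourly bins, a gap that should be clear with twelve per group. The curves will then converge, possibly with some rebound, after showing a treatment deficit of roughly 60 minutes of sleep.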